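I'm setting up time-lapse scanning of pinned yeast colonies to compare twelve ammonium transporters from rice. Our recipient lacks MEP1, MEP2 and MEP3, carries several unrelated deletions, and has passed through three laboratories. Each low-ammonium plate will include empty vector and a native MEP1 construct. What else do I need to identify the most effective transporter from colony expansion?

You need the wild-type parent on those plates, with matching nutritional markers. Your recipient may have acquired a defect that restricts colony growth, in which case mediocre transporters will keep pace with excellent ones and with MEP1. Fit ln(colony size) against time over the early exponential interval, and divide the MEP1 slope by the parent's. Allow for some plasmid cost. If the rescue lags badly and different transporters look alike, make just the three MEP deletions afresh with Cas9. Confirm better rescue, then scan all twelve in that strain.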